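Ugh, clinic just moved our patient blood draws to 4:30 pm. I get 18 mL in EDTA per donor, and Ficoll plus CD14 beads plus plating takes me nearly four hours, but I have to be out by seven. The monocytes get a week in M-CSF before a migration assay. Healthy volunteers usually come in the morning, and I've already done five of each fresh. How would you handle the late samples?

I'd switch to CD14 selection directly from whole blood and plate the same evening. Dropping Ficoll should bring you to about 90 minutes, while keeping fresh cells and positive selection. Miltenyi's StraightFrom Whole Blood CD14 beads are one option, though you'll need the matching columns.

1. Try it first on three or four morning volunteers, splitting each draw between the old and new methods. Compare yield, purity and day-seven migration.

2. Have tubes, buffer and medium ready before 4:30, and collect the blood yourself if transport is slow. From 18 mL, expect roughly 2 to 5 million monocytes.

3. Plate at your usual density with the same M-CSF and serum lots. Stain and fix a purity aliquot to run the next morning, including CD66b for granulocyte carryover.

4. Use the new method for both patients and controls, and include method as a blocking factor in the analysis. Your first five of each remain usable because they are balanced, but check that the group difference looks similar in both sets.

5. Move volunteers to late afternoon if at all possible. Monocytes vary with time of day, and although a week in culture probably reduces that effect, draw time would otherwise track with disease.

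If you can't get the beads, run Ficoll that evening and freeze the PBMCs in 90% serum with 10% DMSO, using a controlled-rate container at minus 80 before transfer to liquid nitrogen. That takes about two hours, so it's tight and costs some cells, but it lets you thaw and assay patients and controls together.

If clinic often runs late, holding the blood overnight at room temperature and starting at 8:30 is more dependable. Expect lower recovery, more granulocyte contamination and possibly altered function. Either fallback needs the same split-sample check and identical handling of controls, including hold time. Above all, avoid comparing overnight patient blood with fresh control blood, because a storage effect would look like a migration phenotype.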